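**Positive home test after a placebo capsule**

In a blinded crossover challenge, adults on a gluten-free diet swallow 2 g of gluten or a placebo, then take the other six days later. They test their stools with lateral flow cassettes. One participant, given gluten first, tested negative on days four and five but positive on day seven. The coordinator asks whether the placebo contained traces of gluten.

Time the positive from the earlier gluten capsule first. Day seven is within its provisional excretion window of 0.5 to at least 8 days. Peptides can return after several negative days at levels mimicking fresh trace exposure, so those negatives never established clearance. Record "indeterminate, possible carryover", and assay spare placebo capsules directly.

In future, separate the periods by more than a week, cautiously two, and require negative stools as well. These timings are poorly established, especially for cassettes, so check them in volunteers given only the gluten capsule.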